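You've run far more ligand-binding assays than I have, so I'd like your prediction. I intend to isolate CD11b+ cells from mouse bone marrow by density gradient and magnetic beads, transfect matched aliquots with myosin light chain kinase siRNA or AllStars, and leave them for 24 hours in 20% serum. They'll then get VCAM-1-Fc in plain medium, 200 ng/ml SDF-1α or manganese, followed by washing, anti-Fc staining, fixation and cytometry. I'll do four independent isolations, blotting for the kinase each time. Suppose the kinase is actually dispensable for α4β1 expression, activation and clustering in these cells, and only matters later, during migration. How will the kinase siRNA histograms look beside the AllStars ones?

Soluble VCAM-1-Fc binding mainly reflects how much α4β1 is on the surface, its affinity and its clustering. You're supposing the kinase affects none of those, and nothing in this assay requires a cell to migrate, so even an excellent knockdown has no route to the signal.

I do wonder about the transfection, since primary myeloid cells are easily stressed or activated. That could raise basal binding or blunt the chemokine response somewhat. But to separate the histograms, it would have to differ between the two siRNAs, and your AllStars cells come from the same isolation, undergo the same transfection and spend the same 24 hours in serum. Whatever the procedure does, it should move both together, so it doesn't change my prediction.

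In plain medium, both should show low fluorescence, since most of the integrin is resting. SDF-1α should shift both to the right, or produce a similar brighter shoulder, through inside-out activation. Manganese acts directly on the integrin's extracellular metal-binding sites and should give the largest shift, again equally in both. Absolute intensities will wander among your four isolations, but the paired differences should have no consistent direction.

So you should see less kinase on the blots, while the kinase siRNA histograms essentially overlie the AllStars ones in all three conditions.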